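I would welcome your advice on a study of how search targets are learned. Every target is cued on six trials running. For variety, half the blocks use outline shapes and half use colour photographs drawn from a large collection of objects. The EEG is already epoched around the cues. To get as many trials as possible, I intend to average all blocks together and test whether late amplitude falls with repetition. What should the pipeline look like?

Half your cues are object photographs, and that means the blocks need separate analyses. Shapes typically give a late positive component (LPC) whose voltage falls with repetition. Photographs can give a negative slow wave whose voltage rises as it subsides. Averaging them may cancel two real effects, while calling both an LPC would make the photographs seem increasingly effortful.

Split by stimulus type, using averaged mastoids and a 200 ms prestimulus baseline throughout. Within each type, merge repetitions and examine Fz, Cz, Pz and the scalp distribution at 475–700 ms. Score a centroparietal positivity conventionally. Where there is a prolonged frontocentral negativity, use signed average voltage at Cz.

Keep that score apart from the earlier N2 (200–250 ms at Cz) and N400 (350–450 ms where the merged map shows it).

Fit a Greenhouse–Geisser-corrected repetition ANOVA for each type. If trials are scarce, combine late presentations, leaving the first two distinct. A positive later-minus-first difference means the negativity has weakened.

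This contrast is not widely replicated and its cause is unsettled, so plot both trends to confirm it.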